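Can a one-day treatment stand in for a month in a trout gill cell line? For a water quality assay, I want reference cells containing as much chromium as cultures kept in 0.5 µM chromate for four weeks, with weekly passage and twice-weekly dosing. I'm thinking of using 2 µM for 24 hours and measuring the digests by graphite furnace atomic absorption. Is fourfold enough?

Passaged cells can contain less chromium after weeks of dosing than after a single day. Human A549 cells given 1 µM and split twice weekly end up around threefold below their 24-hour level, which may result from denser growth and dilution by division. You can't carry that factor over to trout cells on another schedule, but you can't count on buildup either.

Keep your cells at 0.5 µM for two weeks and measure them weekly, together with untreated cells and a 24-hour exposure at 0.5 µM. Express each result as chromium divided by the product of cell count and average cell volume. Continue longer if the weekly level is still moving.

If the chronic value comes out lower, a reasonable opening guess is 0.5 µM × chronic value / 24-hour value. Test that dose, half of it and double it under similar culture conditions, and interpolate from the chromium you find. Go above 0.5 µM only if the measurements call for it.

I would shelve the 2 µM treatment and start the long cultures first.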